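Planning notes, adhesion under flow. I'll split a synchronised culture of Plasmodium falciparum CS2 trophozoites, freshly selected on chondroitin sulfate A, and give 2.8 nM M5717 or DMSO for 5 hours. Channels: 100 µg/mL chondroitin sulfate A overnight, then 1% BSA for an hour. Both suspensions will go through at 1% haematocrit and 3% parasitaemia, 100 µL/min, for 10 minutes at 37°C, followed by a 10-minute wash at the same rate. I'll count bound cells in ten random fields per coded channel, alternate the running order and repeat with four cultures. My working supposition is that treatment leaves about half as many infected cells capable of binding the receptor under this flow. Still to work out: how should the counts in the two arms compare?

The M5717 arm should give about half as many bound cells per field as the DMSO arm, if the supposition holds. Both channels receive the same number of infected cells at the same shear for the same time, and bound cells should cover little of the surface, so counts will scale with the number able to bind.

Could sticking to the slide or BSA hide the difference? It would add to both counts and pull the ratio towards one, but it would have to be a sizeable share of the total. Freshly selected CS2 binds chondroitin sulfate A well through VAR2CSA, whereas red cells hold poorly to albumin-blocked surfaces, and ten minutes of washing under flow clears loosely settled cells. As a rough illustration, background equal to 5% of the control count would only move the ratio from 0.50 to about 0.53, which is less than the likely scatter between cultures.

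I'll calculate treated over DMSO for each split culture and expect the four ratios to cluster around 0.5.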